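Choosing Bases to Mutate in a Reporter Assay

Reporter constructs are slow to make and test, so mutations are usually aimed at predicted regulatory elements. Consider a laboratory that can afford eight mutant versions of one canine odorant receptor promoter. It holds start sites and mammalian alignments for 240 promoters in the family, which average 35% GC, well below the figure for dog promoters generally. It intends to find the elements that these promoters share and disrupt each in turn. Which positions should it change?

Draw the targets from two motif searches that differ only in their background: one trained on a few kilobases around the family's start sites, the other on every dog promoter. Keep candidates from both. The local model alone expects so many AT-rich words that a modestly enriched homeodomain site may never be reported, and no construct would then test it.

Because the genome-wide model can also reward mere base bias, check each candidate in three ways before ordering DNA, correcting for the number of motifs.

1. Compare its site count with the counts in 10,000 dinucleotide-preserving shuffles. The fraction that equal or exceed it is p.
2. Compare its k proximal sites with the m sites in an equal window just upstream, using a one-sided binomial test with k + m trials and probability 0.5.
3. Use a one-sided rank-sum test to ask whether its bases are more conserved than the remaining promoter bases.

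Mutate sites of motifs that pass all three first. Plot positions before dropping the others, since a narrow peak can fail the window comparison.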